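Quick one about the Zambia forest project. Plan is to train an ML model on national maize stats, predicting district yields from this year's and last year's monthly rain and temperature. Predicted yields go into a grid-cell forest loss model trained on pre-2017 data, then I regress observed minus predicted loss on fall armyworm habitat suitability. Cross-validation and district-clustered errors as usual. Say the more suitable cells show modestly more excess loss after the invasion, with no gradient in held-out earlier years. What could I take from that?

The natural reading is that armyworm pushed farmers to clear more forest. Places that suit the pest lost more than their weather and history predicted, and only after it arrived.

What could undo that is a yield model that runs consistently high or low and feeds its error into the forest model. But the forest model is trained on those same predicted yields, so a steady offset or scaling error is largely absorbed in fitting. A bad prediction for a whole year would mostly move all cells together. To create your result, the error would have to line up with armyworm suitability and begin doing so around 2017. A standing geographic bias, such as always overpredicting in warmer districts, should also have produced a gradient in the held-out earlier years, and you see none. Overpredicting harvests after the invasion is expected, since the weather inputs know nothing about the pest. That leaves armyworm damage out of your baseline, which is what you want.

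So the natural reading holds. You would have reasonable observational evidence that the invasion modestly increased forest loss in more suitable areas relative to less suitable ones. Report it as excess loss per unit of suitability, with the clustered interval and the earlier years plotted alongside, and describe it as the effect of exposure risk, since suitability stands in for actual infestation.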